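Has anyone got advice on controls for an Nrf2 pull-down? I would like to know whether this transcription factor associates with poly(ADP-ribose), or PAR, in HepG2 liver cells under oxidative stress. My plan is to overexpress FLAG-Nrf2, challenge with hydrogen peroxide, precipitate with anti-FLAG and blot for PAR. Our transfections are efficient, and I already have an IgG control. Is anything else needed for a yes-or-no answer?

You need to compare total PAR with that in tag-only cells. An overexpressed bait can deplete the very thing you hope to catch. CHD6 does this in peroxide-treated HEK293 cells, and the antioxidant enzyme HMOX1 lowers PAR in CHD6-deleted A549 cells. Nrf2 induces HMOX1, which makes your system worth testing, although it does not establish the outcome. An IgG control would miss this entirely.

Prepare FLAG-Nrf2 and tag-only cultures. Treat both for an hour with 5 µM PARG inhibitor to block PAR degradation, with and without 1 mM peroxide in the medium. Blot whole lysates for PAR, FLAG and a loading control. The tag-only cells must show clear induction.

Comparable induction with Nrf2 means that you can try the immunoprecipitation, keeping an input PAR blot beside it. Much weaker induction means that a blank would tell you nothing. In that case, incubate PARG-inhibited extract with biotin-PAR on streptavidin beads, wash and detect FLAG, using biotin-only beads, tag-only extract and CHD4 as controls. Run the four lysates before committing to either pull-down.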